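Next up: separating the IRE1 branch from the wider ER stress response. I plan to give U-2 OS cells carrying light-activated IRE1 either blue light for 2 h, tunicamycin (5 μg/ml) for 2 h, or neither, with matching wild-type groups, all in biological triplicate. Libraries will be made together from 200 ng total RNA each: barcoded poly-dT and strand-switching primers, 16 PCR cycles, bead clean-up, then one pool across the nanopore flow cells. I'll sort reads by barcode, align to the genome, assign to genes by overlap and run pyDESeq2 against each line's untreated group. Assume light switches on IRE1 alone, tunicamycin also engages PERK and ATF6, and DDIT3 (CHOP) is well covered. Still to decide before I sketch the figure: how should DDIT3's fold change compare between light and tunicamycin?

DDIT3 is driven mainly by PERK through ATF4, with help from ATF6, and depends little on IRE1 and spliced XBP1. That predicts a large gap between the treatments. Could 16 PCR cycles or overlap-based assignment create or hide it? Amplification favours some transcripts over others, and overlap rules can misassign reads, but each fold change compares the same gene across libraries prepared together, pooled and analysed identically. Those biases should largely cancel. With good coverage and triplicates, the remaining noise is far too small to obscure a severalfold induction.

Tunicamycin should therefore raise DDIT3 strongly in both lines, at a rough estimate fivefold or more by 2 h. Light should leave it near baseline in the light-activated IRE1 line, with at most a small rise, and should do essentially nothing in wild type.

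For the figure, I'll plot log2 fold change against each line's untreated group, sketching both tunicamycin bars well above zero and both light bars close to it. The XBP1 target DNAJB9 can sit alongside to show IRE1 output under light.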